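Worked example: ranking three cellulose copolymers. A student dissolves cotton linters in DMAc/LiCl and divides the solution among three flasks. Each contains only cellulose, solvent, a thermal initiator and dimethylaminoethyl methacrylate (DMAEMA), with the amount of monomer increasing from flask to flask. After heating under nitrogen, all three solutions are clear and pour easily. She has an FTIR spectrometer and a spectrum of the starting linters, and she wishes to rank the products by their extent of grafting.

The natural first choice is to precipitate each product in water, wash it and compare the spectra, and here that choice is correct.

Direct precipitation misleads when the recipe includes a divinyl crosslinker. Insoluble PDMAEMA particles can then form, become enclosed in the regenerating cellulose and inflate the ester band, so they must be removed beforehand. These flasks contain DMAEMA as their only monomer. Ungrafted polymer is therefore present as soluble chains, which ordinary washing is designed to remove.

Pour each solution into excess deionized water. Soak the solid for about five days, renewing the water every two days, and vacuum-dry it to constant mass. Record the spectrum and calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹), the intensity of the polymer's ester band divided by that of the cellulose glycosidic band. Use the same baselines throughout, with the starting linters as a reference, and rank the products by R.

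The result is a relative index. Mass percentages require calibration with known blends, and an ester band alone does not establish covalent attachment.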